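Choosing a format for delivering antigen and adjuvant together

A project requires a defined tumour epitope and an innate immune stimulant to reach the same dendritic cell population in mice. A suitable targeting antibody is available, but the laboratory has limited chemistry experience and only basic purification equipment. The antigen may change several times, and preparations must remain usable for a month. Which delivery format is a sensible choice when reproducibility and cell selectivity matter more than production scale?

A sensible choice is a modular antibody conjugate, with CpG attached covalently to the antibody and a separate docking site for the epitope. One characterised antibody-CpG stock then serves every antigen, and both components reach the same cell. Selectivity may be only partial, because exposed phosphorothioate CpG binds cells independently of the antibody.

If the antibody can be expressed recombinantly, order an Fc-silent version carrying SpyCatcher and outsource attachment of roughly one or two CpG oligos per antibody. Buy each epitope as a SpyTag peptide with natural flanking residues, since some minimal epitopes also bind cells themselves. Mix at a two- to threefold excess over docking sites for a few hours, remove free peptide by dialysis or ultrafiltration, and confirm coupling by SDS-PAGE. If only purified IgG is available, commercial click chemistry kits work, with more variable loading.

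Check endotoxin and store single-use aliquots at −80 °C, confirming binding after a trial thaw. Test whether excess unlabelled antibody blocks that binding and whether receptor-negative cells stain. Start around 5 to 10 µg per mouse, against an isotype conjugate with matched cargo and targeted antigen plus free CpG. Check selectivity and T-cell priming in vivo, because staining predicts neither reliably, and confirm that the target subset responds to TLR9 stimulation.

Biotin-streptavidin assembly is easier for a short pilot, but gives mixed complexes and is immunogenic. A direct antibody-antigen fusion is better once the epitope is settled. Targeted nanoparticles suit larger payloads and enclose the CpG, making them a fallback if it spoils selectivity, but are harder to reproduce and are readily taken up by other phagocytes.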